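When does a trusted label stop telling you what you've got? Neuroscientists collect astrocytes, the brain's support cells, using magnetic beads coated with an antibody. In young mice, cells of the myelin-making lineage come along too, probably because some display the same antigen. Their gene activity can then be attributed to astrocytes.

Immunologists meet something similar in the mouse abdomen. A protein called CD115, often treated as the badge of macrophages, also appears on what seem to be dendritic cells. Unless a second stain divides the mixed group, one population is overcounted at the other's expense.

Each marker does find its target. It also finds something else, and cannot reveal that by itself.

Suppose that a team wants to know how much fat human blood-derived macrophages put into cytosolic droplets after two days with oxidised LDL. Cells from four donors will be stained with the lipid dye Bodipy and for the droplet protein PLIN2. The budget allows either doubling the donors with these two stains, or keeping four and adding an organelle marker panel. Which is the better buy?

PLIN2 is the badge here, and the possible gatecrashers are endolysosomes, the digestive compartments where lipid from oxidised LDL can linger. If they appear labelled, undigested fat will be reported as stored fat, however many donors are recruited.

In a mouse macrophage line given LDL enriched with cholesteryl hemisuccinate, PLIN2 can form convincing rings around lipid that other evidence puts in endolysosomes. No one knows why, and laboratories have had mixed results. For these human cells, that is grounds for checking.

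Choose the extra markers, and make sure that the lysosomal membrane protein LAMP-2 is imaged in the same cells as PLIN2. Use droplets made with acetylated LDL to define a negative signal. Then trace brightness across each deposit in a single confocal slice. Count it as a droplet only if it has PLIN2 and no LAMP-2 rim, reporting doubly marked and unresolved deposits separately.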